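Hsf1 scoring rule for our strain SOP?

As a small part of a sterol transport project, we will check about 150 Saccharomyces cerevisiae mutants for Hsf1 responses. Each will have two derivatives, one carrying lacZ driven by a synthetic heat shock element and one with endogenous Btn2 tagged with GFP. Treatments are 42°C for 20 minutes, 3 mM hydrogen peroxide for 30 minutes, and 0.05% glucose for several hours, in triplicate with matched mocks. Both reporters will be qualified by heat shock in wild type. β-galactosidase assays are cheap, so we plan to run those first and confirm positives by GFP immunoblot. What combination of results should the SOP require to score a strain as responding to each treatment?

If lacZ decides which strains get blotted, every lacZ negative becomes a nonresponder, so I need to know what else could leave that assay flat. A broken construct is covered by the wild-type qualification, and matched mocks in triplicate deal with handling effects and ordinary noise. But qualification by heat shows only that the reporters work under heat.

Promoter context is harder to dismiss. Hsf1 is regulated differently under heat, oxidation and glucose limitation, and its targets respond unequally depending on their element architecture and neighbouring factors. A synthetic element could respond well at 42°C yet barely move in low glucose while a native target rises, though results on such a split differ between labs. Protein output matters too, since peroxide and glucose limitation both restrict translation. Thirty minutes in peroxide may yield little active β-galactosidase despite transcription. Replicates would simply reproduce these misses.

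Could I rely on Btn2 alone, then? It is short-lived, so an early pulse might vanish during several hours in low glucose while stable β-galactosidase persists. Its abundance could also rise through slower degradation or other stress regulators, which makes a Btn2-only result weaker evidence for Hsf1 itself.

So neither reporter has earned a veto over the other. Requiring both would reduce false positives, but could erase a whole treatment's responses, and blotting only lacZ positives would hide that loss. The extra blots are substantial work, but the negative calls depend on them.

I would run both assays for every strain and treatment, and score a response when either reporter rises reproducibly over its matched mock by a preset threshold. Record which reporter responded, treating Btn2-only calls as provisional for Hsf1 dependence. Stress-specific disagreement is a risk rather than a certainty, but I am fairly confident that heat qualification cannot justify requiring both.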